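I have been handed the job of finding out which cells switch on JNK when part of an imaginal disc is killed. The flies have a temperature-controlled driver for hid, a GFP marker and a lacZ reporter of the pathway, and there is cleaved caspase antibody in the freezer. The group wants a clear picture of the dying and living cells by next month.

My instinct is to heat them overnight for plenty of death. But what must a dying cell do to look positive? It has to make reporter, which lags caspase by hours, and still contain it at fixation. Late in apoptosis that signal is depleted. A long pulse plus recovery could leave me crediting survivors alone, while fixing right after a short one would show almost nothing.

So I need the interval between, even at the cost of weaker ablation. I will rear at 18 °C, give 6 h at 30 °C, and allow 6 h back at 18 °C. I also need discs fixed as the pulse ends and equally shifted discs without hid.

If I see caspase without reporter, I will lengthen recovery. If I see heavy death with only survivors labeled, I will cut the pulse. These hours have only qualitative support, so I should check recoveries of 0, 6, 12 and 24 h for our driver.

Finally, I will score GFP separately from caspase, since GFP-positive survivors could be reacting to their own Hid.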